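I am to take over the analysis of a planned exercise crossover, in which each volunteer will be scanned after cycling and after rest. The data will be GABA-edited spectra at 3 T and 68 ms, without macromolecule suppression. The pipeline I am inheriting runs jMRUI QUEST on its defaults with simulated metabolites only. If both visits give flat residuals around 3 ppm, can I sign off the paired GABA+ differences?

Flatness won't tell me what was measured. In this setup GABA can widen across the 3.2 ppm feature, giving tidy fits whose estimates follow grey matter fraction, a proxy for accuracy, worse than untidy ones do. I can't assume pairing cancels that.

I need a macromolecule Gaussian at 3.0 ppm, 14 Hz wide at half maximum and scaled to two protons, summed with GABA. Since broadening can survive the addition, I'll plot the components over the mean spectrum. I'll sign off only once the peak avoids 3.2 ppm and the baseline stays out of the peak.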